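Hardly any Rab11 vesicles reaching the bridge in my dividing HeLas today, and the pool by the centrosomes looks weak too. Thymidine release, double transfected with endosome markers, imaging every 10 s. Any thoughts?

My first suspect is the markers, since both the centrosomal pool and delivery to the bridge are weak. Too much Rab5 can hold up traffic into recycling endosomes. Compare bright cells with dim ones, and with Rab11-only cells if you have them. Swollen endosomes and worse delivery in bright cells would point that way. Next time, use a quarter of the DNA or less and image dim cells within 24 hours. If one marker is 2xFYVE or p40phox PX, leave it out instead. These sequester the PI3P needed to supply the centrosomal pool, and can disperse it even in dimmer cells. That applies to fibroblasts and is less certain in dividing HeLas, so check whether dropping the probe restores it.

It could also be timing. Rab11 builds up around the bridge in late telophase, and thymidine release varies, so time each cell from anaphase onset and follow it for at least an hour. Take a short stack too, as the bridge and centrosomes often sit in different planes.

Then check light and temperature. If a fresh field looks better, reduce the power or image every 30 to 60 seconds. If everything is sluggish, check that the medium itself is at 37°C and hasn't turned alkaline. For counting arrivals, use brief bursts at 1 to 2 frames per second, because vesicles can slip through between 10 second frames.

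Before discarding today's dish, fix it and stain for Rab11 and tubulin. Normal untransfected cells would implicate the constructs. If those look poor too, try an unsynchronised culture.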